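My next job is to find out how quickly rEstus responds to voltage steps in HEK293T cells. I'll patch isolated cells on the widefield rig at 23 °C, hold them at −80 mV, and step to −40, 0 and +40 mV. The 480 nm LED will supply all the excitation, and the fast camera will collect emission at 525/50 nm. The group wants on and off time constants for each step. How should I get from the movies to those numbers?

These traces arise when a voltage step changes the brightness of sensor in the plasma membrane, and the camera follows that brightness to its new level. Light that doesn't respond to the step adds a baseline. It shrinks the fractional response but leaves the time course alone.

Region choice would be a concern if I were converting F480/F400 into absolute voltage. These cells have internal spots that are bright under 400 nm excitation, and counting them lowers the ratio, giving too depolarized a reading against a membrane-based calibration. But I'm exciting only at 480 nm and asking about timing. Extra signal at 400 nm never enters my data, so an ordinary cell-body region suits the job.

1. I'll establish whole-cell voltage clamp, compensate series resistance as usual, and synchronize the camera with the step protocol.
2. I'll crop the camera field to get frames much shorter than the response. Each sweep will include a baseline, a step long enough for fluorescence to settle, and a full recovery at −80 mV.
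3. I'll draw one region around the patched cell's body and another over nearby empty glass, then subtract the background mean from the cell mean in every frame.
4. I'll correct slow bleaching from the baseline trend and calculate ΔF/F0 = (F − F0)/F0, where F0 is the mean just before the step.
5. I'll align repeated sweeps to step onset and average them for each voltage.
6. I'll fit each transition with y(t) = y∞ + A·exp(−t/τ), adding a second exponential if the shape requires it.

I'll fit each cell separately and give the group the on and off time constants from those cell-body traces, with their spread across cells at each voltage.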